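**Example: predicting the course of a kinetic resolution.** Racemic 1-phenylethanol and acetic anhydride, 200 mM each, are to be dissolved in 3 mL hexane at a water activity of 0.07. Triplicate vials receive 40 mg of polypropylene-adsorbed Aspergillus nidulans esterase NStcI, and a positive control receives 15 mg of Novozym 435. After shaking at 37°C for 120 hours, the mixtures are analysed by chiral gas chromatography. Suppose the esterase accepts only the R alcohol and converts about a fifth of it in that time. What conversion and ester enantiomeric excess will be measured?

The enzyme alone would convert a fifth of the R alcohol, giving 10% total conversion and R ester of over 99% enantiomeric excess. That prediction requires everything else in the vial to leave the alcohol untouched.

The acyl donor is the main difficulty. Background reaction would be negligible with a mild donor such as vinyl acetate, but acetic anhydride acetylates secondary alcohols without a catalyst, and it attacks both enantiomers equally. Converting just 1% of the alcohol this way would lower the ester's excess to about 91%. At 200 mM of each reactant for five days at 37°C, a rough rate constant of 10⁻⁶ to 10⁻⁵ per molar per second would give about 8% to 45% chemical conversion, rivalling or exceeding the enzyme's contribution.

The other components offer no protection. Hexane does not suppress the reaction, and polypropylene is essentially unreactive, although buffer salts dried onto it could promote acetylation. There is too little water at an activity of 0.07 to destroy most of the anhydride. The acetic acid released can further catalyse the background reaction. Acid and acetylation of the protein may also weaken the esterase, but its stated conversion already allows for that. Novozym 435 works quickly enough to show that the system functions, but it does not measure the background.

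The measured conversion should therefore be well above 10%, and the ester far from enantiopure. Its excess is approximately the enzymatic conversion divided by the total conversion, giving roughly 20% to 50% conversion and 50% down to 20% excess of R ester. The exact values require a 120-hour blank with enzyme-free support, and the low excess should not be read as poor enzyme selectivity. Replacing the anhydride with vinyl or isopropenyl acetate, while keeping that blank, should reveal the esterase's true selectivity.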